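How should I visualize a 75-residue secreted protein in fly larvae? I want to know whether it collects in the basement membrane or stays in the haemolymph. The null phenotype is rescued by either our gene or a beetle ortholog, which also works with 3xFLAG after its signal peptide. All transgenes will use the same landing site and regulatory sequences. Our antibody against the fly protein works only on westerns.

Best answer: People will warn you about position effects, but your shared landing site keeps those constant. Think instead about how much you would be adding to so small a molecule, with only a relative's word that it is safe. A label brings its own size and charge, which can destroy interactions or introduce new ones, and pictures don't tell you whether that has happened. Inactive Parkin, for example, gathers on damaged mitochondria when given a self-associating tag, probably because docked molecules bring partners. It looks competent while remaining catalytically dead.

In your case, the beetle design would lengthen the fly protein by nearly a third. You could get handsome basement membrane staining and wrongly report that you had seen the functional protein.

In fungi, small secreted orthologs can substitute for each other and still respond oppositely to the same tag, one staying active and the other arriving in the right place with no activity. The evidence is narrow and the cause unknown, so for flies it's a possibility that rescue tests must settle.

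Make that fusion, a single Strep version and one tagged elsewhere, accepting that all three might fail. Score them quantitatively beside wild type, null and untagged rescue. Keep the tagged beetle stock, and if necessary publish its staining explicitly as a surrogate. Either way, blot haemolymph and tissue fractions for untagged fly protein, with compartment markers and a control for cell leakage.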